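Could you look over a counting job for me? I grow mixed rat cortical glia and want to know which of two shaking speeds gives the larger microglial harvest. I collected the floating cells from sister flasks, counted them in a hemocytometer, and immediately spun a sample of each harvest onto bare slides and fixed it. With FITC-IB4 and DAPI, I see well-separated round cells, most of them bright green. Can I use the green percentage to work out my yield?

Yes, you can. IB4 counts become misleading when ramified microglia lie within an astrocyte layer, where their weak signal can be lost in the background. Totals in such cultures need Iba1 or CD11b. Your slides hold freshly harvested, round cells on bare glass, so they have neither the ramified population nor the layer that would hide it.

Go ahead with the ordinary count.

1. Code the slides, and choose at least ten random fields on each using DAPI.
2. Image both harvests with the same settings, and check autofluorescence on a slide without lectin.
3. Apply one threshold throughout. Divide the number of nucleated, IB4-positive cells by the number of intact nuclei.
4. Multiply that fraction by the hemocytometer concentration and the harvest volume to get microglia per flask.
5. Compare the speeds within each preparation, and repeat with independent preparations.

Report the result as harvested yield, and give the positive percentage beside it, since harder shaking may also release more cells of other types.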